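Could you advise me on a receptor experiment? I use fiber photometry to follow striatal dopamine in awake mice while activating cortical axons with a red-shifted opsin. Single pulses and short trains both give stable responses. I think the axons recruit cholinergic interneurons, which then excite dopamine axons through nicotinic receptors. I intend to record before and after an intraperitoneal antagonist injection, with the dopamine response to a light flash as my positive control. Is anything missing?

Your control could pass while your main test gives a false negative. Systemic mecamylamine at 10 mg/kg can remove over half of a visual response yet barely touch the optogenetic one, and peripheral effects leave little room to go higher. Put the antagonist directly where you measure.

1. Fit the mice with optofluid cannulas, which carry a drug channel alongside the fiber. This may require a new cohort.
2. Collect about 7.5 minutes of baseline, with stimuli 30 seconds apart.
3. Pump in 0.6 µL of fresh, filtered mecamylamine, 2 µg/µL in sterile saline, over 10 minutes, then repeat the stimuli.
4. Give the same animals saline on separate, counterbalanced days.
5. Express each post-infusion peak as a percentage of baseline, and compare treatments within mice for each train length.

In dorsomedial striatum, expect to lose roughly 60%, though that estimate rests on limited evidence. What remains may simply reflect incomplete block. Because the infusate could also inhibit NMDA receptors, check that stimulation still evokes interneuron calcium signals afterward.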